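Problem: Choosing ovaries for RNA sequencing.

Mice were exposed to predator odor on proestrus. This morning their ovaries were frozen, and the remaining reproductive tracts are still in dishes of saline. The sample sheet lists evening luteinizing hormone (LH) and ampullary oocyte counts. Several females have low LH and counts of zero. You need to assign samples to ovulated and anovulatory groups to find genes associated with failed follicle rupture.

Those zeros describe only the ampullae, which hold oocytes temporarily. A stressed mouse that ovulated early can also have low evening LH, so your anovulatory group could contain postovulatory ovaries. Before discarding the tracts, open both oviducts from end to end with fine needles and note how many oocytes lie where. Group females with oocytes beyond the ampulla separately, as apparently early ovulators. Require two fully searched, empty oviducts before labeling a sample "no ovulation detected." If tissue is too damaged to search, leave that sample unassigned, because a wrong label would distort the expression comparison.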